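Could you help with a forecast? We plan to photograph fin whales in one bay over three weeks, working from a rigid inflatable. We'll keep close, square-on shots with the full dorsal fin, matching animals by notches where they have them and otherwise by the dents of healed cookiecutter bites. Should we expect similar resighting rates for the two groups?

The usual concern is that scars change, but healed ones are unlikely to change much in three weeks.

What catches my eye is one admission standard serving two kinds of evidence. Its errors will tend to land on the kind it wasn't designed for. Antibody assays have this trouble: a 50% inhibition cutoff suits antibodies that block completely, but scores those that plateau at 35% as inactive.

Your standard suits notches. I suspect that dent-marked whales will be recognised less often, and so seem to leave sooner.

On Rice's whales, oblique views can show these depressions better than broadside ones, probably by shading them. I can't give you an effect size, or promise it for fin whales. Keep every readable frame regardless of angle or range, rate it on focus and contrast, and record angle and fin visibility separately. Then calculate both resighting rates with and without the oblique frames. If I'm right, the dent-marked group should gain more.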